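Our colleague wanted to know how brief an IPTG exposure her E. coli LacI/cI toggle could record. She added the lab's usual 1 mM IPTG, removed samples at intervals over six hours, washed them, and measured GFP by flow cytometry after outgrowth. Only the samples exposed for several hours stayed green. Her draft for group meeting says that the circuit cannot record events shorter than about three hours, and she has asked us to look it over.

The claim holds only at 1 mM. A dose that works when left in the medium can be far too weak for a brief pulse, and fivefold more can cut hours to roughly half an hour. She should cross 1, 2.5, 5 and 10 mM with 15, 30 and 60 minutes, keeping a long exposure as a positive control and checking growth. After washout and several doublings, she should find the shortest pulse that switches enough cells at each dose. Until then, the draft should name the concentration and say that higher ones may record much shorter events.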